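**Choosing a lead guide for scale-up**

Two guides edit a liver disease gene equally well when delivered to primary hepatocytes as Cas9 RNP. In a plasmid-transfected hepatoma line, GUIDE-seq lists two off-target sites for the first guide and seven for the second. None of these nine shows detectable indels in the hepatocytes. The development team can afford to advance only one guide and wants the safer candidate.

Such lists record breaks that incorporated a tag in the hepatoma line. They can omit infrequent cuts, including those at sites most susceptible in RNP-treated hepatocytes, so the shorter list need not identify the safer guide.

For each guide, combine its hits with all predicted genomic sites having at most three mismatches in the 19 PAM-proximal positions. Sequence both panels deeply in hepatocytes edited as intended for treatment, with matched controls. Choose according to the frequency and location of confirmed edits. Little is known about how often omissions occur, which this measurement checks for these two guides.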